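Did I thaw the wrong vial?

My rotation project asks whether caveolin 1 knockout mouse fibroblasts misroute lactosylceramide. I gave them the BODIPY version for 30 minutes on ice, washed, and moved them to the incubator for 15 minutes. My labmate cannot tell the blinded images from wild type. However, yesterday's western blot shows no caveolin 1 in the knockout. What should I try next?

Your cells are probably fine. Caveolae contribute little to early uptake, and missorting takes hours of lipid excess to appear. Leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, and chase for 1 hour. Merely chasing your cold pulse longer adds no lipid. Add 20 nM LysoTracker Deep Red near the end and image live, looking for lysosomal puncta in knockouts versus a perinuclear pool in wild type. Keep your short assay as a control that should match. Reports are mixed, so check several clones and restore caveolin 1.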